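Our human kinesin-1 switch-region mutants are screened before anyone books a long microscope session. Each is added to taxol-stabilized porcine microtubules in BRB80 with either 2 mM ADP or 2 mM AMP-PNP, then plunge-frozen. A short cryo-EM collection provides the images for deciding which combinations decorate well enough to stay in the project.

1. Collect bare and replicate saturated wild-type controls alongside the mutants, to define empty and full.
2. Discard damaged filaments and log their frequency. Retain sparse-looking ones to avoid bias.
3. Judge decoration from aligned real-space sums. This matters most, because the 80 Å layer line falls when heads wobble, even if none detach.
4. Average axially and normalize to tubulin, matching defocus and protofilament count so that profiles are comparable.
5. Integrate the exterior density, M, widely enough to capture blurred heads. Compute C = (M − M_bare)/(M_saturated − M_bare).
6. Derive the pass mark from the saturated replicates, resampling micrographs for uncertainty, because no validated cutoff exists.
7. Assess order separately from summed power spectra. A dense coat with a weak line is disordered and passes, although it is a poor prospect for high resolution.
8. Co-sediment conflicting or borderline samples in their own nucleotide and buffer, since averages can lose highly mobile heads. Include motor alone to reveal aggregation, and test ADP samples too, since mutants may bind tightly in ADP.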